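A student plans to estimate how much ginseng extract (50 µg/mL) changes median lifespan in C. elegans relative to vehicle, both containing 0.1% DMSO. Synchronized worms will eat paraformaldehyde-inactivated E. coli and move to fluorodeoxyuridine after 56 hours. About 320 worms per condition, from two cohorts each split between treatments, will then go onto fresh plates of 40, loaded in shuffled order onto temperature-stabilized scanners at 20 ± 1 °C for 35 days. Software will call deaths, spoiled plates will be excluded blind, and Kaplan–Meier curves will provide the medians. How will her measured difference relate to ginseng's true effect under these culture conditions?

Let's start with what scanner lifespan assays were built for: adult C. elegans on clear agar, without offspring, scored as dead when they permanently stop moving. We have that material here, so we need to ask whether the additions disturb it.

Could ginseng obscure the worms or make living ones look dead? At 50 µg/mL, it should add little colour or turbidity. It would also have to suppress even small postural movements for a day or more to shift the median appreciably, and we have no reason to expect that.

Could the food or fluorodeoxyuridine distort the comparison? Inactivated bacteria can slow development slightly, but at 56 hours we should have late larvae or young adults, a suitable stage for blocking progeny. Both treatments can affect lifespan, but they are shared between arms and belong to the conditions we are asking about. Inactivation also largely removes bacterial metabolism of the extract.

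Finally, is 35 days enough? We expect medians of roughly 18–25 days, so censoring a few late survivors won't move them.

Her measured difference should therefore track ginseng's true effect under these conditions in both direction and size, with sampling uncertainty of roughly a day.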